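A reagent proven on one version of its target may be blind to others.

An antibody against the DNA base hydroxymethylcytosine can bind well when the cytosine on the opposite strand is methylated, yet hardly at all when it is unmodified. Nobody knows why, but equal amounts of the base give unequal signals.

An enzyme used to reveal galactose at the tips of sugar chains works on ordinary standards, but fails when that galactose is joined to another, as in zebrafish eggs. Both reagents pass their routine controls while leaving real targets unreported.

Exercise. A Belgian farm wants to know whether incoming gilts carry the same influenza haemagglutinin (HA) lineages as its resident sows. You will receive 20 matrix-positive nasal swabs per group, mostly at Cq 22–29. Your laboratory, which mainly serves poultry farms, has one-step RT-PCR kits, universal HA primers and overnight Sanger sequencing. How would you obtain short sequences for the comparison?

Solution. The primers on the shelf occupy the position of the antibody and the enzyme. Bird viruses are their proven targets, and swine lineages the versions they may miss. A lineage carried only by gilts could go unseen, making the groups look alike. The analogies cannot give the size of the loss, but universal HA primers can in fact fail on most European swine swabs, including strong positives. Poor primer fit is the probable reason.

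Give each lineage its own pair instead of making one pair more degenerate. From recent regional alignments of avian-like H1, human-like H1, pandemic H1 and H3, design products of 180–230 bases across the cleavage site. Pool at 0.2 µM per primer and run 45 cycles, annealing at 55°C. After piloting all four lineages, gel-purify and sequence the farm's products, and compare them with lineage references.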